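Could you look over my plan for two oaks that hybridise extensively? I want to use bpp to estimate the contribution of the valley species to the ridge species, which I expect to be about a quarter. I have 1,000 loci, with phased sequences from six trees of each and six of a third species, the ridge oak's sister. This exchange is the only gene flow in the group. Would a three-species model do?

Yes, three species will do. Small species sets become risky when you are claiming a few percent of introgression from one sequence per species. There, as Drosophila coding data show, the verdict can reverse when further species or events enter the model.

You have several phased trees per species and a large exchange between known lineages, with no other events to account for. Neither sparse sampling nor an event assigned to the wrong branch is at issue, so you do not need a series of larger species sets.

Set up the species tree with the ridge oak beside its sister, and add introgression from the valley oak into the ridge oak. Assign every phased sequence to its species. Choose priors for population sizes and divergence times that suit your loci, along with a broad prior on the introgression probability. Run at least two independent chains, and check that they mix well and agree. Then report the posterior mean and 95% credible interval for the contribution, together with the model you fitted. Go ahead as planned.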